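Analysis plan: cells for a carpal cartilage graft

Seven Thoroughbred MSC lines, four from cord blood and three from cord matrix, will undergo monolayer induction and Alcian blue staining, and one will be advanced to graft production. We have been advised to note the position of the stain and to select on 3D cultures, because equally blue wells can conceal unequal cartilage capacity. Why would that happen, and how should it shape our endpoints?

Both equine sources stain blue in monolayer, cord matrix intracellularly and cord blood extracellularly, but only cord blood builds abundant cartilage matrix in 3D. The dye binds sulfated glycosaminoglycans, which are synthesized within cells and are not specific to cartilage. How location relates to capacity is unsettled: stained cells may inflate the apparent output of poor lines, or intracellular blue may be an unrelated cord matrix trait. A 3D endpoint is valid in both cases.

Stain location will be recorded descriptively from coded induced and uninduced wells at 20× under phase contrast.

The primary endpoints will be safranin O staining and type II collagen protein in type I/III collagen sponges seeded with 500,000 cells. Sponges will receive 50 ng/ml BMP-2 and 10 ng/ml TGF-β1 for 28 days and will be compared with factor-free controls. Secondary endpoints will be Col2a1, Acan and Sox9 mRNA, type I collagen and alizarin red.

We expect cord blood lines to rank highest, and will advance the line with the most cartilage matrix on the primary endpoints.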